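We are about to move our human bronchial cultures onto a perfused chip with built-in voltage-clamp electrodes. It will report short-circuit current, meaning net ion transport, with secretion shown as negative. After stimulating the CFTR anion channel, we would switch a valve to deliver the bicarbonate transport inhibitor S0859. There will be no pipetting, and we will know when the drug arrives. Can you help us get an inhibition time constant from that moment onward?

Flip the sign first, so that secretion is positive. Seen that way, S0859 causes a small, passing rise in human bronchial cultures, followed by a modest decline. A fit from drug arrival would combine the two, however smooth the delivery.

Run S0859 and solvent through separate chips with CFTR blocked by 10 µM CFTRinh-172, and time the rise at your working flow rate. On unblocked chips, try fitting only the later data to I(t) = I∞ + A·exp(−t/τ), where I∞ is the plateau, A the amplitude and τ the apparent time constant. Subtracting the blocked response is an approximate alternative if it returns to baseline. If it ends lower, subtraction would remove real inhibition.

"Do we actually know what makes the current go up?"

The cause is unsettled. CaCCinh-A01, a blocker of calcium-activated chloride channels, inhibits the rise in these cultures, which points to those channels, but S0859 could be acting through other transporters. Either way, refit with a later start. Report τ if it holds, and only plateau inhibition if it moves.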